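A tumour biologist would naturally assume that highly viable cells are fit to inject. Yet B16F10 melanoma cells that have been crowded darken and give fewer or smaller tumours, even when nearly all are alive. They have probably matured into a slower-growing form.

Likewise, identical culture dishes don't make rat fat samples equivalent. Angiotensin II lowers lipoprotein lipase mRNA in visceral fat taken from fed animals at midday, but fasting the donor abolishes the response, probably by reducing a signalling protein. Both materials remember their recent treatment.

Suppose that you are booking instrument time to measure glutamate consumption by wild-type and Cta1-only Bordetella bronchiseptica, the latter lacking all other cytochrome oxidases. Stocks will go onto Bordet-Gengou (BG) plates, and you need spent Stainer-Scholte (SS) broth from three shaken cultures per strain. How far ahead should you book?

The date depends on how the cells live before the assay, since that can decide how they perform in it. BG corresponds to the crowded dish or fasted donor. Schedule a direct transfer, and you will have no grown mutant cultures, and an apparent metabolic defect.

Whereas crowding and fasting are simply avoided, this problem takes extra days to fix. For unknown reasons, the mutant fails in SS broth from BG, but grows much like wild type from SS agar. Provisionally book nine days ahead.

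1. Streak the mutant on BG on day 0, and wild type on day 1, at 37°C.
2. On day 3, restreak both on SS agar containing the broth's supplement.
3. Check daily, and start three single-colony broths each around day 5 or 6.
4. Dilute grown starters to OD600 0.1, and sample over the next 18 hours.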